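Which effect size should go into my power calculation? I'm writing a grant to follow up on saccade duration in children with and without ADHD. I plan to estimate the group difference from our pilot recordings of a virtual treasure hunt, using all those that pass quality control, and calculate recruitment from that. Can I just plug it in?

Estimate the difference both with and without each child's percentage of invalid samples as a covariate whenever the groups' loss differs, even if ADHD is the reason. Adjustment can make a convincing duration difference inconclusive although all recordings pass and most lose roughly 1% or less, so your recruitment target could rest on a fragile number.

It remains unknown which estimate is better, so put both, with intervals and the resulting sample sizes, in the grant. A difference that weakens may still be real. Describe it as entangled with tracking quality, and budget for the smallest effect worth detecting.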